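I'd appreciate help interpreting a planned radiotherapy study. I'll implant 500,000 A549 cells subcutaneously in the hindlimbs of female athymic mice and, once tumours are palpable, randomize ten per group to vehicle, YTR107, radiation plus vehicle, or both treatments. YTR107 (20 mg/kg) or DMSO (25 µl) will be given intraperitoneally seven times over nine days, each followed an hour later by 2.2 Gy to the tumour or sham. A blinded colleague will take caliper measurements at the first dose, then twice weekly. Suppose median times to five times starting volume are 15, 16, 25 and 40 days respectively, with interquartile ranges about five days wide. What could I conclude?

The obvious reading is that YTR107 does little alone but makes fractionated radiation considerably more effective. Relative to vehicle, the growth delays are 1 day for the drug, 10 days for radiation (15.4 Gy in total) and 25 days for the combination. Adding the separate delays predicts reaching the endpoint at 26 days, and multiplying the proportional effects predicts about 27, whereas you would observe 40.

What could undo this is measurement error, because barely palpable tumours are hard to size, and any error in starting volume carries into the fivefold endpoint. To explain the result, though, that error would have to be large and concentrated in the combination group. Control tumours double roughly every six to seven days, so even a 30% baseline error shifts the endpoint by only about two to three days, somewhat more in slower-growing tumours. Randomization and blinding give it no reason to favour one group. Twice-weekly readings add a few days of imprecision to every group alike. Neither approaches a 15-day gap between groups of ten with interquartile ranges about five days wide.

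The obvious reading holds. YTR107 enhances the radiation response of A549 xenografts on this schedule, with a greater than additive growth delay and an enhancement ratio of about 2.4, calculated as (40 − 16)/(25 − 15). Report that with a confidence interval and a drug-by-radiation interaction test on the individual times to endpoint.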